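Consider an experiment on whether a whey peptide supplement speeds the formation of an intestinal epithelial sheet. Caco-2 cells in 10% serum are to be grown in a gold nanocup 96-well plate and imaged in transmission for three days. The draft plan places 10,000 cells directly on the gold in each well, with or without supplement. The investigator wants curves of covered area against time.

A nanocup senses only material close to its surface. Serum proteins on bare gold leave Caco-2 adhesion relatively weak, and 10,000 cells tend to give a sparse signal. Both choices should change. Positively charged polyethyleneimine (PEI) attracts and spreads the cells, generally giving more signal than bare gold, poly-L-lysine or collagen IV.

Coat every assay well and blank with 50 µL of sterile 100 µg/mL PEI for two hours at 37°C. Wash twice with sterile water, because free PEI is toxic. Equilibrate in warm treatment medium, record a baseline, and replace it with 100 µL of matching medium containing 20,000 cells. Image every 15 minutes for 72 hours in the channel most responsive to sucrose standards. Subtract the mean cell-free background from each pixel, track area and amplitude, and confirm the plateau with crystal violet.

Results are mixed between laboratories, so check the gain against bare gold yourself. Uncoated wells with and without supplement also help reveal whether PEI binds the peptides or hides their effect.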